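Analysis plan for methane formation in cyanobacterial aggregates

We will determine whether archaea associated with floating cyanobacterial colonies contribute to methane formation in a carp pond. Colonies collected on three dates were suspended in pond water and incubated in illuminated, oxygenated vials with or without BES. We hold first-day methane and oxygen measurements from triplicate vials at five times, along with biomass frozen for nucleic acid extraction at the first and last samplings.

Attribution will rest primarily on mcrA and methanogen 16S rRNA genes and transcripts in untreated biomass. Nondetection with adequate sensitivity will support a minor archaeal contribution. Expression accompanied by slower accumulation under BES will support an unquantified contribution.

We require this evidence because BES can multiply methane production in oxygenated lake water that lacks detectable methanogen activity. The untreated slope minus the treated slope estimates eM − S, the inhibited fraction (e) of methanogenesis (M) less any stimulated net production (S). Identical slopes could thus accompany substantial methanogenesis and effective inhibition.

Slopes will be compared with two-sided tests for each date, without a common correction. If the molecular assays are inconclusive, we will state only the net effect of BES.

Whether pond colonies show this stimulation is uncertain, and the evidence implicating phototrophs is thin. We will check for faster accumulation in treated vials and for increased transcripts of the pigment synthesis enzymes DPOR and COR relative to recA. Either would warn that BES acts beyond its target.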